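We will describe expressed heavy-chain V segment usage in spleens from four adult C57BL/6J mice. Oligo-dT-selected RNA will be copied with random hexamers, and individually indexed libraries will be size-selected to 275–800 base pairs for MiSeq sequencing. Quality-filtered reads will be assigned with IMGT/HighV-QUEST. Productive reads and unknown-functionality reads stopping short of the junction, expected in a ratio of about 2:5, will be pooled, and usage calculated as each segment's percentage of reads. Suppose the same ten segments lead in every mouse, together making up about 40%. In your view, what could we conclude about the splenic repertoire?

Random priming avoids the bias of V-specific primers, and individual indexing provides four biological replicates. The main question is whether to pool the reads of unknown functionality, since they make up about 70% of the data. They carry that label because they stop before the junction, which reflects where the fragment ended and says nothing against the transcript. They can still contain ample V sequence for assignment. To distort the leading segments, a large share would have to come from nonproductive or unrearranged loci. Nonproductive messages are largely removed by nonsense-mediated decay, and germline V transcripts are scarce beside productive immunoglobulin mRNA in spleen, so pooling is reasonable.

C57BL/6J mice have roughly a hundred functional heavy-chain V segments, so even usage would give ten of them about 10%. A chance clonal expansion could lift a segment in one mouse, but would not reproduce the same ten in all four.

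You could conclude that expressed splenic V segment usage is markedly uneven and consistent among these mice, with ten segments supplying about 40% of heavy-chain transcripts, roughly four times an even share.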